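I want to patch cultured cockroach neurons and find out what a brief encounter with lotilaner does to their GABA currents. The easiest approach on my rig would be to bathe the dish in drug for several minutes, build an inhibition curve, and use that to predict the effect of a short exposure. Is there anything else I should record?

Record the short exposure itself, because a curve obtained after bathing may not even predict its direction. In oocytes carrying wild-type Drosophila RDLac, lotilaner is a potent inhibitor after preincubation. Yet when 100 nM first arrives together with 1 μM GABA, the peak grows by about 30% on average, and only the following peak is reduced. Native neurons may or may not share that behavior.

Use a fresh dish for every recording so that each neuron is unexposed. Obtain five baseline responses with GABA around EC10 or lower, making sure the last ones are steady. Then deliver GABA and 100 nM lotilaner together at least twice. Compare every peak and end-of-pulse current with baseline response five, and average about ten neurons pulse by pulse.

Run fipronil and the inactive enantiomer in other dishes to check that you can distinguish immediate block from drift. Use your bath curve for preincubation potency, and answer the brief-exposure question from the first co-application, reported apart from the later ones.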